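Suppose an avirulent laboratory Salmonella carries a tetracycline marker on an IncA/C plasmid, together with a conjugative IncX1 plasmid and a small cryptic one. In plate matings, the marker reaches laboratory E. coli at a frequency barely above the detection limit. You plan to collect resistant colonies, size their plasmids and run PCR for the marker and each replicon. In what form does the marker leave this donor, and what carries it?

Consider what it takes to get one colony. A donor cell must hold the marker in a movable form, that form must enter a recipient, and the recipient must keep it. Every colony therefore comes from a particular pairing of culture and recipient. Picking more colonies from that pairing cannot tell you what another would give.

With a donor of this kind, one recipient can yield mainly apparent fusions, another the helper carrying the marker, and a third the original replicon without the helper. Nobody knows why, and neither species nor recA status predicts it. Results differ between labs, so you need a check of your own, and its design follows from how the colonies arise.

1. To see a recipient's effect, hold the culture constant by dividing it among several laboratory strains.

2. An early rearrangement in that culture, or sibling colonies, might imitate a preference. Repeat with independently grown cultures, dividing each in the same way. Four matings per recipient is workable.

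3. Type colonies from across the matings by size and PCR, and tabulate the products by culture and recipient.

4. Typing only suggests a structure, so transform representatives into a plasmid-free host and compare their restriction patterns with those of each original plasmid.

5. Re-mate these into a common recipient and their original one, since they may enter only one efficiently. Most products joined to the helper should transfer far better than at first, often about a millionfold.

6. A replicon that arrives alone may still have had help. In that same host, test the original plasmid alone, with the helper and with a transfer-defective helper. Transfer only with the working helper shows dependence. Products that far outperform the unjoined pair point to rare rearrangement followed by efficient conjugation.

Now decide from the table. If products follow the culture, add independent matings. If the recipients agree, conclude for those strains only. If products follow the recipient, keep several strains and report each separately, without presenting the proportions as natural rates.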